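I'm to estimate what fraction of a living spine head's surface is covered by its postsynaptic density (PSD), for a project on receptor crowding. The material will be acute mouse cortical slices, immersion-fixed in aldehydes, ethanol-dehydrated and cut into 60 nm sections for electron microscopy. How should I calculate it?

A ratio cancels processing errors only if both parts change equally, and preservation often treats delicate and robust structures differently. Certain fly axon terminals keep their outline after fixation yet lose their thin protrusions, probably because those are poorly stabilised.

My denominator encloses watery cytoplasm, while my numerator is packed protein. If only the head shrinks, I'll overstate coverage and underestimate the room outside the synapse.

Such slices can have just that combination of shrunken heads and unchanged PSDs. Reports conflict, so I'll calibrate each against high-pressure-frozen tissue from the same mice, with about 300 profiles per preparation. My starting factors will be ×1.22 for head diameter, hence ×1.81 for volume and ×1.49 for the surface I need, with PSD area left at ×1.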